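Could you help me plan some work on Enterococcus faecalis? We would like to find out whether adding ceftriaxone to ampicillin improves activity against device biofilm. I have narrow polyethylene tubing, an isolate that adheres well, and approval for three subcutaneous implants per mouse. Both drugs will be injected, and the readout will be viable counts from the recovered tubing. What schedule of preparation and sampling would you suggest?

Your most important decision is to expose the inside of that tubing. Left as cylinders, the implants have no flow and get sealed by tissue and immune cells. Both regimens could then appear inactive because neither reaches the luminal bacteria.

1. Cut 0.5 to 1 cm sections of uniform size and split them from end to end while still sterile.
2. Leave them in serum overnight, incubate with about 10⁶ cells/mL for 90 minutes at 37°C, and rinse. Confirm even adhesion on spares.
3. In every group, position each section like an upturned canoe, with its open channel against the tissue beneath. Recheck orientation and spacing before closure.
4. Begin dosing when untreated burdens level off, and sample a baseline group then so that you can recognize actual killing.
5. Average log10 counts within mice, and subtract each regimen's mean from the vehicle mean.

I am extrapolating from limited staphylococcal evidence, so first compare split and unsplit sections using a regimen you expect to work. Any success will apply to exposed biofilm and will not prove clearance of an enclosed lumen.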